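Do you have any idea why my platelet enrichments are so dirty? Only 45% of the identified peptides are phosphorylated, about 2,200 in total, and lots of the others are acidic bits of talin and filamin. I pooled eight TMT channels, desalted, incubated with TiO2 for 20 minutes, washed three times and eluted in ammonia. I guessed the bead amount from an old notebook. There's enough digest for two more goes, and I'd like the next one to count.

Most likely, acidic peptides are binding because the loading conditions aren't selective enough, and too much TiO2 could be making it worse. Their carboxyl groups bind spare sites on the beads, and platelets supply plenty of talin and filamin. You don't mention a competitor such as glycolic acid, so if there wasn't one, that is the first thing to change.

I'd run the next one like this:

1. Measure the peptide amount and dissolve the dry, desalted pool in 80% acetonitrile, 5% TFA and 1 M glycolic acid. The strong acid protonates the carboxyl groups, while glycolic acid competes off weak binders.
2. Weigh the beads, starting at about 6 mg per mg of peptide, and equilibrate them in the same buffer. Your 20 minutes of mixing is fine.
3. Wash once with loading buffer, twice with 80% acetonitrile and 1% TFA, and once with 10% acetonitrile and 0.1% TFA. Move the beads to a fresh tube during washing, so peptides stuck to the plastic don't reach the eluate.
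4. Elute twice with about 1% ammonia for 10 minutes, keep bead fines out, then acidify promptly and desalt. Save the flow-through, since TMT-labeled phosphopeptides can escape capture even when the eluate is clean.

Before committing, take three aliquots of about 50 µg, if you can spare them, and compare bead-to-peptide ratios of 2:1, 6:1 and 12:1 in the new buffer. If all are clean, the buffer or washes were the problem. If purity drops as the ratio rises, excess beads matter. Choose the ratio giving the most phosphopeptides at roughly 80% purity or better, since too few beads favors multiply phosphorylated peptides.

If none gets there, switch to Fe-NTA, which often exceeds 90% selectivity. On that resin, compare the usual 80% acetonitrile with 0.1% TFA against loading in aqueous 0.5% acetic acid, which may retain labeled phosphopeptides better, keeping the washes stringent. Any leftover eluate from the first attempt can also be desalted and enriched again, which may rescue it without touching your remaining digest.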